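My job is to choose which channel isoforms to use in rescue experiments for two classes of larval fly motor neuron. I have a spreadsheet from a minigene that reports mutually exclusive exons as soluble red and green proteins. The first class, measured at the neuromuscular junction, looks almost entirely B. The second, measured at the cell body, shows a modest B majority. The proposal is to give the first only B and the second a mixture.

I cannot choose transgenes yet. Terminals can amplify the dominant exon's apparent lead, so these classes might splice alike. With evidence from only one gene, I have no correction factor to borrow.

I will image both classes in both compartments, adding a color-exchanged reporter. Multiplying the two constructs' B/A signals and taking the square root gives calibrated ratios, which I will compare soma against soma and junction against junction. A terminal shift toward B in both constructs argues against a color artifact. Endogenous RNA must then confirm the proportions before I omit A.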